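A test that can be passed at half strength cannot tell half strength from full.

Consider a bee taught to associate a mixture of scents with sugar. Offered each scent at its training concentration, she may put out her tongue to them all, probably because even a faint memory is enough. Only weaker scents reveal which she learnt best.

Or consider a mouse that has lost a receptor from many neurons in a memory region. It can still perform memory tasks normally, possibly by relying on the remaining cells, and recordings from individual neurons are needed to measure the loss. The biology differs, but both animals give a full performance from partial resources.

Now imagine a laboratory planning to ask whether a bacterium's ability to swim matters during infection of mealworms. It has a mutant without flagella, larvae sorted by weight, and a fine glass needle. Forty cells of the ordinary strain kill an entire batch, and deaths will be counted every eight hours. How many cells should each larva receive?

Here the bacterium sits the test, and killing is the pass mark. A generous dose helps it as a strong scent helps the bee, while its other abilities may cover for the missing one as the mouse's intact neurons may do. Swimming could then be wrongly judged irrelevant. Since every bacterium carries the mutation, there are no affected cells to count, and the bee's remedy is the one to borrow.

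In flies, a few dozen cells can be enough to hide a mild defect, even when a drastic one is obvious. To find out whether mealworms behave similarly, the laboratory should make successive threefold dilutions until roughly one larva in ten or twenty survives the ordinary strain. It should compare the strains at that dose and at triple it, check the inocula by counting colonies, and wait for late deaths before ruling on swimming.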